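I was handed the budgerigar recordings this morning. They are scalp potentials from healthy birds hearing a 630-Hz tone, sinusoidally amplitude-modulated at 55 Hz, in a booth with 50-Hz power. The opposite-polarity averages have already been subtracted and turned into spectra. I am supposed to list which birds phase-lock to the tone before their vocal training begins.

These potentials come from neurons following a sound with three components: the 630-Hz carrier and sidebands at 575 and 685 Hz. A normal bird might show only a sideband, so checking 630 Hz alone could wrongly leave it off my list. None coincides with a mains harmonic, so I will test all three in every bird, dividing each power by the mean of 20 neighboring noise-only bins. Any ratio above 4.54, the F(2, 40) cutoff at 0.05/3, counts. I will note which frequencies passed, and record a non-detection only when none does.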